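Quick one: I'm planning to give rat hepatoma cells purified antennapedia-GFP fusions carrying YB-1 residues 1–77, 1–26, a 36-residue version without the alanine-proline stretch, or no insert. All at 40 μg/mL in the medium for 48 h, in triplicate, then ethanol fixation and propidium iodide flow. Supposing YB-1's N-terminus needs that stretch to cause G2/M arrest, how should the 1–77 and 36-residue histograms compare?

Propidium iodide reports DNA content once RNA has been digested, so a G2/M arrest moves cells from the 2N peak into the 4N peak. The two fusions share their carrier, tag, exposure time and fixation, which leaves the question of whether anything besides the deleted sequence fails to cancel between them.

Equal mass is not quite equal molarity. However, GFP and the carrier make up most of each protein, and removing 41 residues takes only roughly 4 kDa from a total near 38 kDa. Both are therefore at about 1 μM, with the shorter one in roughly 10 to 15% excess. That is too small to produce an all-or-none difference, and it favours the construct expected to be inactive.

Delivery could also differ if the deletion changed uptake or stability. Entry is driven mainly by the shared antennapedia peptide, and an alanine-proline stretch contributes little charge, so a severalfold difference is not expected. Any unequal GFP signal would also have little effect on the histograms, because its spillover into the red channel is slight beside stained nuclear DNA. It would have to mimic a whole extra genome's worth of fluorescence to move a G1 cell to 4N.

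If the stretch is required, the 1–77 histogram should show a larger 4N peak and a correspondingly smaller 2N peak, with the peak positions essentially unchanged. The 36-residue histogram should resemble the no-insert control, with a dominant G1 peak and the usual S and G2/M fractions. Forty-eight hours allows roughly two cell cycles, enough for accumulation to show, although the hypothesis does not fix its size. Some sub-G1 material may also appear with 1–77 if arrested cells go on to die.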